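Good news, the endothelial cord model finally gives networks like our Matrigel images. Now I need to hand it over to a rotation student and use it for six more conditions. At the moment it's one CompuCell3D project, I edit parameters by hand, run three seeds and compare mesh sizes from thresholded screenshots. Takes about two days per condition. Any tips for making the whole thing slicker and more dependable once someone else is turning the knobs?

I'd first replace the hand editing and screenshots with one script that takes a table of conditions and returns measurements. Before changing anything, tag the working project in Git and record the CompuCell3D version, so you have a reference to return to.

- Put the adjustable parameters in one file, with units, defaults and allowed ranges. Have the script reject unknown names and save the parameters, seed and code version in a fresh folder for every run.
- Run without the Player, with one single-threaded simulation per core or cluster job. The built-in parameter scan is fine for a regular grid, but a small Python launcher suits six named conditions better.
- Save cell ID arrays at fixed steps and measure those, so zoom, colours and thresholds can't affect the result. Label the enclosed medium regions with scikit-image for mesh areas, and skeletonise the cords for length and junction counts. Fix a minimum hole size and a rule for meshes touching the edge, and apply both to the Matrigel images too.
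- Start with about ten seeds per condition, treating each run as one replicate. Compare several time points, since networks coarsen and a slower condition can look like a finer mesh.
- Produce a montage and summary plot automatically, and flag unfinished runs and lost or fragmented cells.

Then run the baseline with about twenty seeds and save its mean and spread. That tells you how small an effect you can detect, and gives you a check to repeat after any code or software change. It's also worth shifting the main parameters by 20% either way, so the student knows which ones are touchy.

For the handover, write a one-page README covering installation, the run command and which parameters represent each condition. Have the student reproduce the baseline from a fresh checkout using only that page, and fix whatever trips them up before they start the six conditions.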